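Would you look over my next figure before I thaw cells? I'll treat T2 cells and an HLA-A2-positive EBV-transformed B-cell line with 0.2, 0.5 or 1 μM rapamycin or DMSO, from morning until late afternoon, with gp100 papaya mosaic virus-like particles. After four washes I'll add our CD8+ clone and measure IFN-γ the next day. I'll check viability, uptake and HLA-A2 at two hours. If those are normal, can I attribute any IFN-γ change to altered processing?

No, the plan won't support that conclusion. Expect rapamycin to lower IFN-γ with both lines despite the washes. It does so even with minimal peptide, which needs no processing, and the early checks you propose look normal all the same. The fall probably reflects suppression at a shared step, with any processing effect lying on top of it. The essential addition is a matched peptide arm.

1. Start with a pilot of rapamycin against DMSO, using subsaturating minimal gp100 peptide and your four washes. If IFN-γ holds steady, general suppression is unlikely in your hands.
2. In each line, titrate peptide and particles to similar, subsaturating responses. A saturating peptide dose could hide suppression and make the particle loss look specific.
3. Run both antigens with DMSO and at all three drug doses in both lines. Keep your uptake measurement. The suppression will still be there, but you will be able to see it.
4. For each line and dose, divide the particle response by its DMSO control, and do the same for peptide. Compare these two ratios directly across independent repeats. A significant fall for one antigen and a nonsignificant fall for the other does not show that they differ.
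5. Check any gap against uptake. If uptake doesn't explain it, a lower particle ratio may mean impaired processing, and a higher one may mean improved processing.
6. To locate the suppression, add your usual number of washed, antigen-free cells, treated with rapamycin or DMSO, to cocultures of untreated, peptide-loaded cells and the clone. A fall points to drug carryover or another transferable factor. No fall suggests poorer stimulators, though drug could still pass during direct contact.

Build the figure around the paired particle and peptide ratios, and thaw enough cells for both arms.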